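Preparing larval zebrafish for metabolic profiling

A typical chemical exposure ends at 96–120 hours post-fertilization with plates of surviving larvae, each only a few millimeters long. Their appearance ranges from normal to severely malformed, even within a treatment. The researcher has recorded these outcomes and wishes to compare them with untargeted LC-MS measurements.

Use one scored larva per replicate, freeze-dried and bead-milled in 500 µL of 80% isopropanol, and analyze 8–12 per condition. On a sensitive Q-TOF, this small sample can deliver as many quality-filtered features as ten larvae. Combining animals may therefore gain nothing while mixing metabolically distinct phenotypes. Reserve pooling for a technical reference made from spare controls. Not every laboratory obtains equal coverage, so first test one, two and ten larvae on your instrument. Pool biological samples only if individuals clearly lose coverage or required metabolites.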